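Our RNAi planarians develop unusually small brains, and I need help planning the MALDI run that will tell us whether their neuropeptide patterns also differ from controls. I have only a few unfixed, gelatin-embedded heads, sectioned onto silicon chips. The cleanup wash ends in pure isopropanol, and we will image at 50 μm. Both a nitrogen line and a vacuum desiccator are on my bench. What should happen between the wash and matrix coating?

Borrow a critical point dryer. Either bench option can fracture these rinsed heads, probably through capillary forces, leaving gaps that could resemble a phenotype at 50 μm.

Load each chip under isopropanol without ever letting its surface dry. Replace all the solvent with liquid CO₂, take it supercritical above 1200 psi and 31 °C for 4 min, and release the pressure slowly while maintaining warmth. This limits fractures while keeping neuropeptides mappable. The evidence is qualitative, so practice on spare controls, checking for new cracks and for peptide signal over the brain.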